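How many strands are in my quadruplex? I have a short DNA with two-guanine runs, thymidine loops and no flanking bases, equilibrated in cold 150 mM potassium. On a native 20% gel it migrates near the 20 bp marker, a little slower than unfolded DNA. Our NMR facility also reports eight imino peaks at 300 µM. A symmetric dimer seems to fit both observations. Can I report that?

Read the chemical shifts of those eight peaks first. Several above 12.0 ppm indicate a two-tetrad monomer. If most fall below 11.7 ppm, with no more than about two higher, suspect a multimer.

Neither observation you quote separates the possibilities. Monomers and symmetric dimers both give eight peaks, and the direction of the loops can by itself hold a folded monomer behind unfolded DNA, where multimers also run. That behaviour is attributed to anticlockwise chairs on limited evidence, so check any proposed topology by two-dimensional NMR.

Back up the shifts with a D2O transfer. A two-tetrad monomer's imino spectrum vanishes at once, but part of a multimer's remains the next morning. These NMR rules do not cover three-tetrad monomers.

Next, cut DNA tenfold in one sample and potassium tenfold in another. Monomer signals grow relative to the others, often more clearly with less potassium. Finally, look for melting hysteresis, a sign of multimers, at 295 nm and 0.2°C per minute. Use your gel concentration, since the population at 300 µM may differ, and report both concentrations.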